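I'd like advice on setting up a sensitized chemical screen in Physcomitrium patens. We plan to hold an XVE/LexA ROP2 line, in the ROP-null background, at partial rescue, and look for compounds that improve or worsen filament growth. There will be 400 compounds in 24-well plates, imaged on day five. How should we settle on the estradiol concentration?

Your screen depends on parking a system partway up its response. When the rising part of a response is short, ordinary range-finding tends to step over it, leaving a choice between floor and ceiling. Neither lets you see changes in both directions.

For ROP2, the entire rise can sit below 1 nM, and going from 0.2 to 0.4 nM can turn sporadic tip growth into colonies with caulonemata. This sensitivity has no established explanation, and varies among lines. A seemingly modest 10 nM could saturate yours, so that helpful compounds would score as inactive.

Calibrate in the actual screening wells and medium, since liquid and solid cultures can differ. Try 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, together with 1 µM, which some lines require for full induction. Should that well outperform 5 nM in expression or growth, run a second titration from 1 nM to 1 µM. Then pick a concentration whose colonies are visibly intermediate between the uninduced and the best rescued. Make that choice from the images, because RT-qPCR may give much the same value for low doses that produce plainly different plants.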